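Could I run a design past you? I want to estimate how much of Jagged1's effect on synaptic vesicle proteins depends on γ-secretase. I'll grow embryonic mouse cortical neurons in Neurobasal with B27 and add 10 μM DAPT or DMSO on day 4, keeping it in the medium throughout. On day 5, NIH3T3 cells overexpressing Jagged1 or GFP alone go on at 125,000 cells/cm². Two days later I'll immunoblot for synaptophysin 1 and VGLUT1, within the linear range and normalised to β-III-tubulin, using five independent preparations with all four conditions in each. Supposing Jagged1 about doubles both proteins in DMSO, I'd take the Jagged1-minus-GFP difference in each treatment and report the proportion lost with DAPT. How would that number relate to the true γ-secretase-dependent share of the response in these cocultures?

If this number came out wrong despite clean blots and sensible GFP controls, I would first suspect that cleavage had continued under DAPT. Nothing in the four conditions directly measures inhibition, and residual signalling would be counted as independent of γ-secretase. But 10 μM is roughly tens of times the concentration needed for half-maximal inhibition in cells, the drug has a day's head start, and it stays present throughout. More ligand supplies more substrate, but DAPT is not simply outcompeted by it. A large error would need substantial drug loss or a response that saturates at a tiny fraction of normal cleavage. Neither seems likely over three days, provided the fibroblast suspension also contains DAPT. A cleaved Notch1 blot would be a useful confirmation.

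Next I wonder whether DAPT changes the baseline, for example through neuronal maturation or the remaining progenitors. Subtracting the GFP value within each treatment handles an additive shift. A general scaling of protein levels would also scale the difference, but that would show up in the GFP lanes, and comparing fold changes would help me interpret it. Fibroblast protein should not materially dilute the result, because both the targets and β-III-tubulin are predominantly neuronal.

I also notice that DAPT reaches fibroblasts and glia, and blocks cleavage of substrates besides Notch. That would matter for a claim about neuronal Notch specifically, but those effects belong within the γ-secretase dependence of the whole coculture.

I would therefore expect your proportion to approximate the true γ-secretase-dependent share, with at most a small underestimate from residual activity. If Jagged1 raises the signal from 1 to 2 in DMSO and from 1 to 1.3 in DAPT, about 70% is dependent. If the doubling persists, I would read the response as largely independent of γ-secretase.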